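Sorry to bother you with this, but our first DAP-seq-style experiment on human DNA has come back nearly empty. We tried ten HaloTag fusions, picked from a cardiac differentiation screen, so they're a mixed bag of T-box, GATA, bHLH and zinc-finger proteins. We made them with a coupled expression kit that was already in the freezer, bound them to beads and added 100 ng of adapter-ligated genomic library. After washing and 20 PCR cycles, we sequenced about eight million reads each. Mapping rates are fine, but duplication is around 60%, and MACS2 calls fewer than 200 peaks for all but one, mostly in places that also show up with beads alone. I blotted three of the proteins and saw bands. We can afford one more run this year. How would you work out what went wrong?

My first suspect is too little active protein on the beads. Bands don't establish that, and your duplication and bead-like peaks suggest you amplified mostly background. Check the kit's age and that its polymerase matches your promoter. If it's bacterial, switch to fresh wheat germ or reticulocyte extract. I'd pick wheat germ if your zinc fingers are C2H2 arrays, which tend to yield motifs more often from it than from bacterial kits or human cell lysate, though the choice may matter less for your other families. Compare input and unbound protein against a HaloTag standard, aiming to capture at least 100 ng.

Next is too little DNA, since 100 ng is only about 30,000 human genome copies. Try 1 µg, and set PCR cycles by qPCR. Third is protein requirements: use 50 µM zinc without EDTA for GATA and zinc fingers, and co-express an E protein with tissue-specific bHLHs.

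Before spending anything, look for the expected motif in your one better sample. If it's there, the library and workflow basically work. Check the others' reads for motif enrichment too, because eight million is shallow for human.

Then pilot a GATA, a C2H2 protein with known sites if you have one, that better protein and HaloTag alone, comparing old and fresh kits at both DNA inputs. Measure known sites against negative regions by qPCR, and look for roughly tenfold enrichment. Sequence only proteins that pass this test, at about 30 million reads each with a tag-only control. If enrichment stays weak, add a second selection round, then try protein from HEK293 cells for the holdouts, which may need mammalian partners or modifications.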